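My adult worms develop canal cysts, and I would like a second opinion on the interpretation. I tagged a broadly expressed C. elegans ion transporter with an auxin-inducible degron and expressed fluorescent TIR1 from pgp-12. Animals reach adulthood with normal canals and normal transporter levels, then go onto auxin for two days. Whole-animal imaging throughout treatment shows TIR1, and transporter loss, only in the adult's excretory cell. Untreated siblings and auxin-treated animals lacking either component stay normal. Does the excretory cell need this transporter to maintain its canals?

**Best answer:** Yes, that is the right reading.

The pgp-12 promoter complicates interpretation when a phenotype depends on gene activity in the embryo. Its reporters are expressed in additional tissues at that stage, so rescue or depletion scored at hatching might reflect events outside the excretory cell.

Your depletion begins in adulthood, in animals that have already built normal canals with normal amounts of transporter. You also observed where TIR1 was present and where the transporter vanished throughout the relevant period. Embryonic promoter activity therefore cannot account for cysts that appear only after adults receive auxin. Your controls also address the effects of auxin, the tag and TIR1 themselves, so there is no reason to rebuild the strain with another promoter.

Score cysts blind to treatment, count each animal as one observation, and compare treated worms with age-matched controls across independent experiments. Show the expression images alongside that comparison. You can then report a cell-autonomous requirement for adult canal maintenance. Keep the claim to maintenance, since this experiment does not test initial outgrowth.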